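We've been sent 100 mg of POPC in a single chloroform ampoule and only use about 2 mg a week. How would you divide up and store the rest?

I'd split it into about twelve 8 mg portions, so each lasts a month and the rest stay unopened. Leave the ampoule sealed in the freezer until you're ready, then let it reach room temperature before opening it in the hood.

Make it up to 10 mL with fresh, ethanol-stabilised chloroform for 10 mg/mL, and use a glass syringe to dispense 0.8 mL into small glass vials with PTFE-lined screw caps. Avoid plastic tips and tubes, which leach into chloroform. Flush gently with argon or nitrogen, cap tightly and store upright in the dark at −20°C. Your weekly 2 mg is then 200 µL. Always warm the working vial before opening to keep condensation out, and flush it again afterwards.

POPC oxidises fairly slowly and should last about a year this way. If your vials seal poorly or the freezer isn't suitable for solvents, dry down 2 mg portions instead, remove residual solvent under vacuum and freeze them under argon. That is also handy if you only make pure POPC vesicles.

Mark the liquid level on each vial, because evaporation can quietly raise the concentration and throw off your lipid ratios.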